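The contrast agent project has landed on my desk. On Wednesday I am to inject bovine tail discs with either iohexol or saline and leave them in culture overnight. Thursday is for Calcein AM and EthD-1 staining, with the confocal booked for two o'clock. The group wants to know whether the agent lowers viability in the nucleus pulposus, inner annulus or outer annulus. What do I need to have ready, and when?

Above all, I need an hour for digestion before staining: 1 mg/mL Collagenase P in serum-free high-glucose DMEM at 37°C, on 3–5 mm pieces with the bone removed. Direct staining leaves most live bovine outer annulus cells invisible while damaged ones show red. Both my groups would look nearly dead there, hiding any effect of iohexol. Digested healthy tissue should come out near 90%.

I also need two controls for each of the three regions. Fresh pieces, from a tail collected on Thursday, will show that I can see living cells, which killed pieces cannot tell me. The killed ones must be started on Wednesday morning, with two cycles of liquid nitrogen and 37°C thawing followed by 24 hours at 56°C in 15 mL PBS.

Staining takes another hour at 37°C in the dark, using 6.3 µM Calcein AM and 0.8 µM EthD-1 in 1 mL serum-free medium. Then come two PBS washes and immediate imaging at fixed settings, with at least three images per piece. Working back from my booking, I will put everything into collagenase at 11:45.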